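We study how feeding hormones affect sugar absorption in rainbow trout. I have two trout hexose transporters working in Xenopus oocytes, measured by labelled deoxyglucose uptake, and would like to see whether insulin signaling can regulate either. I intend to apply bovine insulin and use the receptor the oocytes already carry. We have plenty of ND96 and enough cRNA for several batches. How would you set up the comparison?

The customary design adds insulin in ND96 and ranks fold changes, but that buffer's 2 mM K⁺ can suppress a severalfold response through the oocyte receptor. You could miss regulation entirely or get a different leader.

Use ND96 during expression, then divide each batch. Leave half in ND96 and rinse half into a potassium-free version (98 mM NaCl, 1.8 mM CaCl₂, 1 mM MgCl₂, 5 mM HEPES, pH 7.4). Maintain those media through half an hour of insulin, spanning 50 nM to 1 μM, and through uptake at 25°C within its linear range. Both halves require vehicle and water-injected controls.

Subtract background, then tabulate insulin/vehicle and insulin − vehicle for each medium. You need both because potassium omission can change each transporter's resting activity by a different amount. Verify Akt phosphorylation before trusting a flat result.

Support for this approach comes mainly from urate uptake, so let the split batches show whether it holds for your sugar carriers. A positive result means they can be regulated, while the effect in trout needs separate testing.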